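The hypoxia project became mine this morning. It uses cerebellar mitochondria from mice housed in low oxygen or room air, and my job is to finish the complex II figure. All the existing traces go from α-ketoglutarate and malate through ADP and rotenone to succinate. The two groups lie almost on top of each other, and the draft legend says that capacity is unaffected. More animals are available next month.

These traces come from cumulative additions, so every succinate plateau was recorded with α-ketoglutarate still around. Rotenone slows the route from malate to oxaloacetate, but aspartate aminotransferase can still make oxaloacetate from aspartate and α-ketoglutarate. Oxaloacetate strongly inhibits succinate dehydrogenase. Glutamate would send that reaction the other way.

So I may be looking at two inhibited groups. In brain material I could easily be missing 40% of the rate, and a difference near 20% could disappear with it. Clean traces don't reassure me, and I can't scale the values up, because hypoxia might change the suppression too.

Above all, I need fresh runs on glutamate. This is my plan.

1. I'll load 10 mM glutamate and 2 mM malate, with no α-ketoglutarate, then record complex I-linked respiration after adding 2 mM ADP and 10 mM pyruvate.
2. I'll add about 1.5 µM rotenone followed by 10 mM succinate and wait for a plateau, having first titrated both.
3. I'll end with atractyloside for the non-phosphorylating rate.
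4. I'll run another aliquot of every preparation on α-ketoglutarate, compute 1 − (its succinate rate / the glutamate aliquot's succinate rate), and compare the hypoxia effect across backgrounds. The oxaloacetate explanation is an inference from little evidence, so I want to see the suppression in my own samples.
5. I'll verify the outcome on glutamate with succinate added before rotenone.

If a deficit appears, I'll call it specific only if complex I-linked and complex IV rates are unchanged and the complex I to II ratio is higher. I need absolute rates, since respiratory control could stay flat while both states decline. Any claim about the enzyme needs its own assay.

Hypoxia may turn out to do nothing. Meanwhile, I'm changing the legend to describe succinate-supported respiration with α-ketoglutarate, malate and rotenone, with a warning that inhibition might have obscured an effect.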